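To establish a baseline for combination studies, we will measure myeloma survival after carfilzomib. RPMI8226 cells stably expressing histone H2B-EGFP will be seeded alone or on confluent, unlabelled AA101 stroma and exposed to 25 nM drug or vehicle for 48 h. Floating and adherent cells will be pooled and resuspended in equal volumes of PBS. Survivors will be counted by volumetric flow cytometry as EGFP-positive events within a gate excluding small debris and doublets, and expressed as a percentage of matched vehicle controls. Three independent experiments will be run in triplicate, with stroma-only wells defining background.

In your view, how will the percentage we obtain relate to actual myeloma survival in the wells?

The count depends on what happens to the label when a cell dies. Free cytoplasmic EGFP leaks out once the membrane fails, but H2B-EGFP is built into nucleosomes and stays with the chromatin. Cells killed by carfilzomib therefore tend to remain green through apoptosis and well into secondary necrosis.

Pooling floating and adherent material collects these corpses. Some disintegrate, are lost during pelleting or fall below the debris gate, but many remain as shrunken cells or nuclei large enough to be counted. Stroma may also engulf green remnants or retain live cells in excluded doublets, probably smaller effects that make the error differ between conditions. Stroma-only wells reveal none of this.

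Vehicle normalisation cannot cancel the error, because corpses accumulate mainly in treated wells, where 25 nM for 48 hours should kill substantially. As a rough illustration, 20 live cells plus 40 retained corpses per 100 control cells would read as 60% instead of 20%.

The percentage will therefore overestimate survival, probably considerably, and could mask additional killing by combinations. Survivors should be counted as EGFP-positive, DAPI-negative and annexin V-negative events, using a far-red annexin conjugate in calcium-containing binding buffer in place of PBS.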